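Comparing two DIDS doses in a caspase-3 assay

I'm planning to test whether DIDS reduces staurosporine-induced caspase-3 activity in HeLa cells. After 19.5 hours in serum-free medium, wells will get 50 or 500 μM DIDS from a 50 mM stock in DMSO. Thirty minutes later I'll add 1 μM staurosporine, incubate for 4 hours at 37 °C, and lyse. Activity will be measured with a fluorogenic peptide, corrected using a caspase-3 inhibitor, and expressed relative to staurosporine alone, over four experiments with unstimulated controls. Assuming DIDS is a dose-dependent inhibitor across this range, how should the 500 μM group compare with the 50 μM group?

I picture a HeLa cell after 19.5 hours without serum: short of survival signals, but generally still attached and able to undergo apoptosis. DIDS arrives with little protein in the medium to bind it and has thirty minutes to act on surface anion transporters. Staurosporine then drives shrinkage, cytochrome c release and caspase activation. Four hours later, I expect the cell to be within the window of strong caspase-3 activity.

That cell also experiences 0.1% DMSO at the low dose or 1% at the high dose. Could the solvent explain a difference? It would have to activate or suppress caspase-3 substantially against a powerful stimulus. At 1% for 4.5 hours, HeLa cells usually tolerate it, and appreciable toxicity generally takes more solvent or longer exposure. I would match DMSO across wells, but I don't expect it to create or reverse the ranking.

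At lysis, the cell's caspases could meet residual DIDS, whose isothiocyanate groups can react with thiols and amines. Rinsing should remove most free drug, provided detached cells are recovered. Any remaining direct inhibition would also lower the signal, so it limits claims about chloride transport or cell survival without changing the expected direction.

I therefore expect the 500 μM group to show lower caspase-3 activity than the 50 μM group, with both below staurosporine alone and the higher dose closer to the unstimulated baseline. The gap need not be tenfold, and it will be small if 50 μM already inhibits most of the activity.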